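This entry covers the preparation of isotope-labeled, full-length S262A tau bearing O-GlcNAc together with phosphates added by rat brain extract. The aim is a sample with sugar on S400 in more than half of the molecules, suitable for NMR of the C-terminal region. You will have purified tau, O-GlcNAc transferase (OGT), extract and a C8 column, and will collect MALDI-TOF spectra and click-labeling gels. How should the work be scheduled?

Finish glycosylation and enrichment before the tau meets the extract. OGT leaves the protein incompletely modified, and C8 enriches the glycosylated forms while they are unphosphorylated. After extract treatment, MALDI-TOF detects no enrichment, even at four or five phosphates. The evidence for that is limited. To check it, glycosylate phosphorylated and unphosphorylated aliquots identically and compare click signal per protein across their fractions.

1. Incubate 0.83 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc for three days at 31°C and pH 7.6. This installs the sugar at the stage when enrichment is known to work.

2. Heat at 75°C and centrifuge to remove precipitated protein. Run the supernatant on C8 with 21.5–41% acetonitrile in 0.1% TFA over 25 minutes, collecting several fractions because sugar content varies across the peak.

3. Assess the fractions by MALDI-TOF, at 203 Da per GlcNAc, and by click labeling, which gives a check independent of mass. Pool the richest.

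4. Lyophilize, desalt, reglycosylate and refractionate the poor fractions to recover more usable material. Start with three times the tau you need, since two rounds leave about a third. Expect roughly two sugars per molecule and 60% occupancy at S400.

5. Incubate the pool at 10 µM with extract and Mg-ATP for 24 hours. Include okadaic acid to inhibit phosphatases and 10 µM PUGNAc to inhibit sugar removal. Treat unglycosylated tau alongside it as the reference.

6. Heat, centrifuge, desalt and lyophilize both samples to prepare them for analysis.

7. Compare phosphate counts, at 80 Da each, and NMR site occupancies. Totals differ only slightly, but sugar at S400 cuts S404 phosphorylation by nearly a third, and a glycosylated serine cannot accept phosphate.

Release the batch only when both its sugar content and its C-terminal site occupancies have been recorded.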